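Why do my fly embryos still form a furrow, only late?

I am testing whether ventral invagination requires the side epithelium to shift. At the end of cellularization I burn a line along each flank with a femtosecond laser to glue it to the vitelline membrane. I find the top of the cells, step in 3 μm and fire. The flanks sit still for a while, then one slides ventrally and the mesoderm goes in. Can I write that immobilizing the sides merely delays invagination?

Best answer: No, because a flank that slides is no longer immobilized, and freeing one side can be enough for late invagination.

Your 3 μm step is the likely reason. Firing 2–5 μm below the surface is how you make a temporary restraint. Leave out the step and fire on the apical surface, as close to the vitelline membrane as you can get. Follow that interface up and down along the line, since one flat plane will miss it on a curved egg. The laser presumably welds the two layers, and a weld at their junction should survive the whole invagination. Fix this before touching the power.

Then make full-length kymographs across the left and right lines separately. With both intact at ventrolateral or mid-lateral positions, expect apical constriction without internalization. Stay clear of the region within roughly 45° of the dorsal midline, where rows generally allow internalization anyway.

Your existing movies show bilateral restraint only up to the first slip. Find that frame in each, as there is no calibration that converts depth into holding time.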